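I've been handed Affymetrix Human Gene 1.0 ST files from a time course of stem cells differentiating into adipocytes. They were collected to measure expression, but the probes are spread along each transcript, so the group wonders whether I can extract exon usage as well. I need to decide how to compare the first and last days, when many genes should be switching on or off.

I'll score exon log2 change minus gene log2 change, which only works if expression cancels. On Human Exon 1.0 ST arrays it doesn't when IterPLIER genes meet PLIER exons: induced genes falsely appear to skip exons, and repressed genes to include them. My chip is different, so I must test it.

I'll start with offset-free RMA for both, correlate my scores with gene change, and count call directions in induced and repressed genes separately. Around -0.4 with mirrored, lopsided counts, I shelve the list. Within about 0.1 of zero with balanced counts, I order RT-PCR primers.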